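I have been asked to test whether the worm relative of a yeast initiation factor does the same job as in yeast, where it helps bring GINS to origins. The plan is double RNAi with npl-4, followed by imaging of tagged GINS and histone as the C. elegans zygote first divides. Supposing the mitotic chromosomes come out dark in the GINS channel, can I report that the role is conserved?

A quick claim of conservation could put this protein at the wrong step. Worm SLD-2 acts once GINS and CDC-45 are already recruited, and depleting it can still leave mitotic chromosomes nearly dark under npl-4 RNAi.

So I will confirm my knockdown and track each zygote from meiosis II to division. For comparison I need npl-4 RNAi by itself, plus versions lacking DNSN-1 or SLD-2. What I do next depends on the female pronucleus.

If its chromosomes stay compact too long and carry GINS that later disappears, the mitotic score goes. That pattern argues for activation, and I will look for CDC-45 binding and reduced early EdU incorporation before proposing a role different from the yeast one.

If they stay compact with no detectable GINS, and licensing is intact, I have reasonable grounds for a conserved assembly role.

If my two depletion controls cannot be told apart, I have no usable test yet. The word "conserved" stays out of my draft until the early frames support it.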